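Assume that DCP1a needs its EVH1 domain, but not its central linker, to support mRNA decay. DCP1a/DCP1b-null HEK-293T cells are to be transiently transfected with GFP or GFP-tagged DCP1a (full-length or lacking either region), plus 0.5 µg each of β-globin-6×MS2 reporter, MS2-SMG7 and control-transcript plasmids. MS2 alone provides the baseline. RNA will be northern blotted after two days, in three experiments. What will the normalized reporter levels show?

Let's start with what the band measures. The probe detects surviving β-globin RNA, capped or not. We divide it by the control transcript, then set the matching MS2-alone sample to 100% for each GFP construct. Tethered SMG7 promotes deadenylation and decapping, so a low value means that decay is working.

What could hide a difference? SMG7 recruits CCR4-NOT, so the reporter can lose its tail without DCP1 and might then be destroyed from the 3′ end. To erase the contrast, that route would have to clear RNA nearly as quickly as decapping and XRN1 do. In these cells it is more likely to compensate only partly, leaving capped, deadenylated RNA that we can still detect. We should include that faster-migrating band in the quantification.

Could a deletion fail merely because the protein is poorly expressed? That is possible, but a GFP blot would reveal it, and transient expression usually supplies an excess. Cotransfected plasmids also mostly enter the same cells, so untransfected cells won't dilute the rescue. If DCP1a contributed nothing, all four conditions would look alike, which makes GFP versus full-length our internal test.

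On the stated assumption, we expect full-length DCP1a and the linker deletion to give similarly low reporter levels, well below their MS2 baselines. GFP alone and the EVH1 deletion should give similarly higher levels, probably with a shorter, deadenylated species accumulating. They need not reach 100%, because some decay continues without DCP1.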